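When does a vanished signal mean a vanished thing? Cell biologists track a sulfate decoration on surface sugars using antithrombin, a protein that sticks to it. Knock out one enzyme and the sticking can stop, although most of the decoration survives in patterns that antithrombin doesn't recognise.

Oceanographers count a microbe living inside diatoms by its orange fluorescence. In certain blooms it shines red instead, and nobody knows why. On a filter it blends in with the host's chloroplasts, and a full house looks vacant. Each method recognises only one version of its quarry.

Consider a question about shelf life.

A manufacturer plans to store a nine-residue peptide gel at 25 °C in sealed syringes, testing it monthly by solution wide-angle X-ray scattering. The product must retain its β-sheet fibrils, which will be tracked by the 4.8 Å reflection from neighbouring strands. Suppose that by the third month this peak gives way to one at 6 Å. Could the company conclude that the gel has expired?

The test follows one marker in a material that is free to rearrange, and under those circumstances conversion can look just like destruction. The reflection is the company's orange glow, and repacked fibrils would be its surviving but unrecognised sulfate. A gel that meets the requirement might be thrown away.

Scattering peaks depend on the whole lattice, and β-sheet fibrils can exist with no peak at 4.8 Å, perhaps because the strands pack at a slant. The 6 Å spacing may be that between stacked sheets, though specialists usually expect 8–12 Å. So far, the company could claim only a change in packing.

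It should store a parallel batch in heavy water, without trifluoroacetate, matching concentration, acidity and counterion. At each age, it should pair scattering with infrared spectroscopy and cryo-electron microscopy. If fibrils and a strong, narrow band near 1620 cm⁻¹ persist after the peak goes, the sheets have survived.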